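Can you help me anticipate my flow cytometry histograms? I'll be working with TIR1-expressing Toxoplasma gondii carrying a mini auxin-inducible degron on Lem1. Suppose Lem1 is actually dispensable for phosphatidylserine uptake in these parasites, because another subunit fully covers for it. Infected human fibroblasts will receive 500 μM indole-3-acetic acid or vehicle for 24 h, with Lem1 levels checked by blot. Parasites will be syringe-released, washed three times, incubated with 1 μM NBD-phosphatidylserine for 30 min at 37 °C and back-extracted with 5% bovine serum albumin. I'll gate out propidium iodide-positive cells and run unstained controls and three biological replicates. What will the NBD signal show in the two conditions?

From the parasite's side, the first day is spent growing inside a fibroblast while auxin removes Lem1, usually within hours. On your assumption, the other subunit keeps phosphatidylserine transport running throughout. Auxin could conceivably affect the membrane on its own, but 500 μM is the usual, well-tolerated dose in Toxoplasma. Three washes remove most of it, and it does not fluoresce under the blue excitation used for NBD, so I wouldn't expect a visible shift from it.

The parasite is then forced out of its host and spends roughly an hour or more being washed and labelled. Without auxin, it can begin making Lem1 again. Recovery over that time is probably small, and it cannot change this prediction because uptake is normal with or without Lem1. Keeping auxin in the buffers, or blotting an aliquot after labelling, would show that the protein was still absent when it mattered.

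Syringing and time outside the host also cost some parasites their integrity or energy reserves. Leaky ones can stain brightly, but your propidium iodide gate removes them. The rest receive the same handling in both arms, and freshly released tachyzoites generally remain active over this interval. They should move the probe inward at 37 °C, where it is protected when albumin strips the outer leaflet.

Expect two essentially overlapping NBD-positive histograms, both well to the right of the unstained controls, with an auxin-to-vehicle median ratio near one. The blot should show Lem1 depletion while uptake stays unchanged. That would fit Lem1 being dispensable, although identifying the covering subunit would take a double depletion.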